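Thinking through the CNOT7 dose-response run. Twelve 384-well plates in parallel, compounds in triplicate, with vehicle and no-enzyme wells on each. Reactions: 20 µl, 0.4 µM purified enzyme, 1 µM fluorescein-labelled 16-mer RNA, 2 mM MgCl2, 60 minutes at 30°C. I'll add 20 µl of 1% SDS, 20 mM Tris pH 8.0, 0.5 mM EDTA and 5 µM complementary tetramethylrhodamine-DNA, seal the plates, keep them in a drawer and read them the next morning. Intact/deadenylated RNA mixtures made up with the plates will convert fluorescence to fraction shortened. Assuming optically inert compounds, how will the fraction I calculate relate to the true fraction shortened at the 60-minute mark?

The readout depends on hybridisation. Intact RNA pairs with the DNA probe, bringing tetramethylrhodamine close enough to quench fluorescein. Deadenylated RNA is too short to form a stable duplex and stays bright. Fluorescence is therefore essentially linear in the fraction shortened enough to release the probe. After stopping, each well contains 0.5 µM RNA, 2.5 µM probe and 0.5% SDS, so the probe is in ample excess.

Could the signal move overnight? Continued digestion would make me overestimate the 60-minute fraction, especially in inhibited wells with plenty of substrate left. The EDTA won't prevent that, since it ends up at 0.25 mM against 1 mM magnesium. The SDS does the stopping: 0.5% is a vast excess over 0.2 µM enzyme and should denature it promptly. It also suppresses stray ribonucleases, and the remaining intact RNA is tied up in a duplex.

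Chemical breakdown of a 16-mer at pH 8, room temperature and 1 mM magnesium should be negligible over one night. Sealing limits evaporation, darkness prevents bleaching, and the Tris holds fluorescein at a pH where it is bright and stable. The calibration mixtures are made with the plates and age alongside them, so any small change in dye brightness or annealing is shared and drops out in the conversion. Annealing will have finished long before morning, making the time between reading the first and last plates unimportant. Each plate also has its own vehicle and no-enzyme wells.

The calculated fraction should therefore match the true fraction shortened at 60 minutes, within ordinary pipetting and reading error, with no meaningful bias from the wait. I can read all twelve plates in the morning, convert with the standards and fit the dose-response curves without a time correction.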